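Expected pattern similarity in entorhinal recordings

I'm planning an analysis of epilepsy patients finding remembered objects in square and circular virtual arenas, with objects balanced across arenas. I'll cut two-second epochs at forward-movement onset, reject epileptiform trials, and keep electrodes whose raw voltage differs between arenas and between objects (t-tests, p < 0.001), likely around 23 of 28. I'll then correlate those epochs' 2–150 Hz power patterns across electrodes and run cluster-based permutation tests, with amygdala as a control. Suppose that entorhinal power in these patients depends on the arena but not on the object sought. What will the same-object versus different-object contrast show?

Consider an entorhinal neuron as the patient starts moving. It receives input about the surrounding walls, optic flow and speed, and its population settles into activity characteristic of that arena. The patient may turn or stop within the two seconds, but the arena stays the same. By assumption, the object sought makes no difference to power at any point, so any object contrast must come from how electrodes or trials are chosen.

The main concern is that electrodes are selected using the same object labels and epochs that are later tested, which could preserve chance differences. To matter, selection would have to be restrictive and favour the same noise that drives the correlations. Here it keeps about 23 of 28 electrodes, so the patterns are largely those of the full set. It also acts on mean raw voltage, which reflects offsets and phase-locked deflections and is only loosely related to power at 2–150 Hz. Such a high pass rate could reflect evoked differences or autocorrelated samples being treated as independent, but neither implies strong selection for object-related power. The bias should be slight.

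The population's real arena preference could also leak into the contrast if same-object pairs shared an arena more often than different-object pairs. Balancing objects across arenas makes those proportions nearly equal, and epileptiform rejection is unlikely to remove particular object and arena combinations preferentially.

The contrast should therefore be near zero, with no significant entorhinal cluster beyond roughly the usual false-positive rate. Same-arena pairs should be more similar than different-arena pairs, but that raises same-object and different-object similarity about equally. Permuting object labels within each arena preserves this structure, and repeating the analysis with all 28 electrodes should give essentially the same null result.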